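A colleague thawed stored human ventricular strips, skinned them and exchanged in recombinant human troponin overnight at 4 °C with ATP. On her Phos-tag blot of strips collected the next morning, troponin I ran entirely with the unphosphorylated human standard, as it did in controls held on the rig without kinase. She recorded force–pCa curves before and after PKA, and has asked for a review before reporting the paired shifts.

Start with the blot taken after exchange, because it shows the state in which the strips began the measurement. Her troponin I was unphosphorylated, so her baseline stands and she can analyze the curves as planned.

Baselines can go wrong when freshly skinned muscle spends the night with ATP. Retained kinases probably phosphorylate the incoming troponin, adding to the phosphate on the remaining native protein and masking a later kinase response. That calls for lambda phosphatase just before measurement. It would also produce clear monophosphorylated and bisphosphorylated bands, which are missing from both her morning samples and her time controls. Since tissue and recombinant protein are both human, no overlap between species confuses the reading.

Adding phosphatase here would needlessly strip phosphate from other myofilament proteins. She should fit each curve, subtract each strip's baseline pCa50 from its value after PKA, and report the mean shift with its confidence interval, alongside any drift in the controls. The blot belongs in the report as evidence of the starting state.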